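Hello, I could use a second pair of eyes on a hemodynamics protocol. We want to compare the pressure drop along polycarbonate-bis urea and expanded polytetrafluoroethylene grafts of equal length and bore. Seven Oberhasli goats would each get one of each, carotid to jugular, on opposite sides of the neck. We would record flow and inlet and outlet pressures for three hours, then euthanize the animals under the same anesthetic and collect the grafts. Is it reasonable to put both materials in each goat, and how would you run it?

Yes, put both in each goat. The concern with this layout belongs to recovery experiments, in which some goats grafted on both sides develop narrowed jugulars and brain swelling over about four weeks and need euthanasia, with results varying from lab to lab. Your animals never wake, and the experiment ends long before that narrowing could develop.

Randomize which material goes on the left and which is implanted first, so that neither side nor order is confused with material. Keep the junction geometry and anticoagulation consistent. Zero the pressure transducers at the same height, and let the circulation settle after both grafts are opened.

Record the two sides simultaneously, because arterial pressure drifts under anesthesia and you want both grafts to experience the same drift. For each graft, divide the mean pressure drop by the mean flow to obtain its resistance, and report the flow alongside it.

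Take the difference between materials within each goat, and give the mean of those seven differences with its confidence interval. Go ahead with the paired protocol as written.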